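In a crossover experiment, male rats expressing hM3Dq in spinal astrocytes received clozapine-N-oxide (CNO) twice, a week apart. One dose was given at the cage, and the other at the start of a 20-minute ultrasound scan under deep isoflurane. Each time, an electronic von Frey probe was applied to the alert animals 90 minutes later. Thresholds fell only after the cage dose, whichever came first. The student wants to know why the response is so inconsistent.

**How do such data arise?** Touch and movement early in astrocyte activation appear to make nociceptive synapses strengthen. Without that input they weaken, so rats dosed during the scan missed the trigger.

**Will later testing reveal the effect?** Probably not. Expect thresholds near baseline that day and afterward, although the rats are awake.

**What should change?** Scan on another day, inject awake, and allow free movement immediately for at least 15 minutes. The sensory explanation rests mainly on recordings, so check it by comparing both dosing conditions, each with control-vector rats.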